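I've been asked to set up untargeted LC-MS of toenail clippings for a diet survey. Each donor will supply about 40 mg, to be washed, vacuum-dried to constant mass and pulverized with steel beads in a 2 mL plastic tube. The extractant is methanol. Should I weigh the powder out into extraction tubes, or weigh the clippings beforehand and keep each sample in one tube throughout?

Uneven moisture is the obvious objection to either weighing, but drying to constant mass takes care of that.

What matters more is that the second route puts solvent against a surface that has just taken a beating. Abraded plastic gives up contaminants to organic solvent, and they join the extract. This happens when hair is milled with steel beads, even in good tubes. Nail is also hard and dry, so I suspect the same, though I haven't shown it. If so, the single tube would give me extra background and possibly weakened dietary signals, and I might call a compound absent when it was only suppressed. I can correct for powder left behind, but no blank filter will recover that compound.

So I'll take the first route and keep methanol out of the scratched tube altogether. I'll pour the dry powder, minus beads, into a clean, tared tube, with no scraping or rinsing, weigh it, and only then add 1 mL of methanol. Intensities will be divided by that mass. To test my suspicion, I'll extract some blanks in milled tubes and others after a mock transfer. If the wall is contributing, the transferred blanks should have fewer features and less total signal.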